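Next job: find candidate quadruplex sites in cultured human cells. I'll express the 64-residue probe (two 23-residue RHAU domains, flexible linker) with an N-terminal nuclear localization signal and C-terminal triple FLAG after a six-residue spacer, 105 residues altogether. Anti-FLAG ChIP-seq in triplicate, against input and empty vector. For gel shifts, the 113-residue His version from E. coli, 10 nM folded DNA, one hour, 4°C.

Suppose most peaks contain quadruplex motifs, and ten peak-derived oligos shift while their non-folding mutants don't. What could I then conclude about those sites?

The obvious reading is that these are good candidate quadruplex sites. The probe is enriched there in cells, most carry a suitable sequence, and the sampled sequences bind it only when they are able to fold.

The tags deserve a thought, since the additions make up 41 of the cellular probe's 105 residues, and the gel shifts use a different construct. A basic localization signal could add nonspecific DNA binding, while acidic FLAG repeats could weaken binding. To undo the reading, though, they would have to redirect the probe to G-rich motifs for some reason unrelated to folding. General electrostatic stickiness would not be expected to select those motifs, and weaker binding would mainly lose sites. Both RHAU recognition segments remain intact, with the additions at the ends. Most tellingly, the two differently tagged versions would agree: the FLAG version picks out sequences in cells, and the His version binds those sequences while rejecting their non-folding mutants. A tag artefact is a poor explanation for that agreement, even if the exact affinities differ.

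The straightforward reading holds. The motif-containing peaks are well-supported candidate quadruplex sites in probe-expressing cells, and the ten tested sequences have the added support of folding-dependent binding in vitro. That is the candidate list this job set out to produce.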